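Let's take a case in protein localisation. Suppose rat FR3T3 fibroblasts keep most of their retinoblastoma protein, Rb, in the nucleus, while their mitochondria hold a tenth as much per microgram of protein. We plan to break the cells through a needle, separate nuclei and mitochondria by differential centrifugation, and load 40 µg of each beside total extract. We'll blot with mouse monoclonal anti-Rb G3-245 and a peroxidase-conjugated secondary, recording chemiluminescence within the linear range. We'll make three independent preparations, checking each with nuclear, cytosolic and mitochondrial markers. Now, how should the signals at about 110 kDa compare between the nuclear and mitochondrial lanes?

Because we load the same mass of protein in each lane, the signal follows the amount of Rb per microgram. Our 40 µg of mitochondrial protein contains a tenth as much Rb as our 40 µg of nuclear protein, and recording within the linear range preserves that ratio.

With a faint band in an unusual compartment, we might wonder whether the antibody is also seeing something else. To alter the comparison, an unrelated mitochondrial protein would have to both mimic the epitope of this monoclonal and migrate at about 110 kDa, in an amount sufficient to rival the Rb signal. G3-245 is a standard antibody against a defined region of Rb, and nothing here suggests such a coincidence, so we have no reason to adjust our prediction. Carry-over of nuclei would be a more ordinary source of extra signal, and our markers check for that in each preparation.

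We should therefore see a strong band at about 110 kDa in the nuclear lane and a band at the same position, roughly one tenth as intense, in the mitochondrial lane. The ratio will scatter somewhat across our three preparations, but should centre near ten to one in favour of the nucleus.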